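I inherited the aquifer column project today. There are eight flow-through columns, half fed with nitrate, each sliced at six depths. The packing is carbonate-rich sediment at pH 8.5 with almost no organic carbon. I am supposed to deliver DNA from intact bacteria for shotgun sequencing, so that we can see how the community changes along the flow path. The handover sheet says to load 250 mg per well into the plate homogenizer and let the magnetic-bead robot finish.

Alkaline, organic-poor sediment would be sitting in each well as the cells break, and that worries me. An ordinary load can forfeit more DNA than the cells on its grains provide, leaving under a hundredth of the total. Adsorption or shielding may be responsible, and the robot would fix neither. With soil, compost or sludge I would expect to benefit from putting washed solids back. Here my default is to leave them out.

I will wash 200 mg portions in tubes, using 800 µL of 0.12 M sodium phosphate (pH 8) with 50 mg of acid-washed polyvinylpolypyrrolidone. They get two gentle 5-minute mixes with chilling between, then 10 minutes at 500×g and 4 °C. After two further 400 µL washes and spins, I will centrifuge the pooled supernatants for 30 minutes at 10,000×g and 4 °C. Only that pellet goes into the homogenizer with lysis buffer. Extracellular DNA can be purified from the liquid without lysis.

Can I trust this for our packing? Support from sediments is slim, and findings differ among labs, so I need a replicated check. I will add distinguishable gram-positive cells, gram-negative cells and free DNA at about 10^7 copies each, allow 15 minutes, and extract pellet only, grains only and the mixture in matching buffers. Digital PCR on unique single-copy targets, with dilutions for inhibition, gives percent recovery as 100 × copies per µL of eluate × elution volume ÷ copies added. If the mixture loses to the pellet, the grains stay out or get their own well. Those numbers will also set my elution volume and dilutions.

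I should look for all three spikes in both fractions, since free DNA can follow the pellet. Established cells probably resist washing more than spikes do, so I will compare native 16S yields and profiles too. The slow spin removes larger cells, so these libraries cannot answer questions about eukaryotes.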